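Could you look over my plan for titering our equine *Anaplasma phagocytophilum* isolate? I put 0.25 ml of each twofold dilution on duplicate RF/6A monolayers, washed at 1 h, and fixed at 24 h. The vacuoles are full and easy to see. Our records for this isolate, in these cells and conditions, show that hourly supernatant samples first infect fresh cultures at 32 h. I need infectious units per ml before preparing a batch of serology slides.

You can count the plate you have and calculate the titer in the usual way.

Vacuole counts become misleading when bacteria escape before fixation, because primary vacuoles disappear and secondary ones form nearby. With a strain that starts releasing at about 18 h, you would prevent that by adding chloramphenicol at 16 h. Your isolate first sheds infectious bacteria at 32 h under these conditions, eight hours after you fixed. Your wells therefore hold a single round of infection, and a drug block would add nothing.

1. Choose dilutions with fewer than 50 vacuoles per 40× field.
2. Count vacuoles positive for both DAPI and P44, averaging four fields per dilution.
3. Check that the duplicates agree and that each twofold step roughly halves the count.
4. Multiply the mean by the well area divided by the field area, then by the fold dilution, and divide by 0.25 ml.

Report that value as infectious units/ml without adjustment. If you change the isolate or host cell, establish the release time again before reusing this schedule.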